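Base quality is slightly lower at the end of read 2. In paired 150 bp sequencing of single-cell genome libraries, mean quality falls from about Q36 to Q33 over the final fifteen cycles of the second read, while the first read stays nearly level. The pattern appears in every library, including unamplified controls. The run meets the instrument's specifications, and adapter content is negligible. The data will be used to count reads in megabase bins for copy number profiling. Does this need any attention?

No, this is normal, and the data can be used as they are. Quality commonly slips toward the end of read 2 as signal weakens and molecules within each cluster fall out of step. Its presence in the unamplified controls fits ordinary sequencing behavior.

Q33 corresponds to about one error in 2,000 bases, compared with one in 4,000 at Q36. Counting reads in megabase bins only requires that they map to the right place, so quality trimming would gain nothing.

Go ahead with alignment, duplicate removal, a mapping quality filter of about 30, and correction for GC content and mappability. Count each pair once, and judge the cells by their bin-to-bin noise, which matters far more for copy number calls.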